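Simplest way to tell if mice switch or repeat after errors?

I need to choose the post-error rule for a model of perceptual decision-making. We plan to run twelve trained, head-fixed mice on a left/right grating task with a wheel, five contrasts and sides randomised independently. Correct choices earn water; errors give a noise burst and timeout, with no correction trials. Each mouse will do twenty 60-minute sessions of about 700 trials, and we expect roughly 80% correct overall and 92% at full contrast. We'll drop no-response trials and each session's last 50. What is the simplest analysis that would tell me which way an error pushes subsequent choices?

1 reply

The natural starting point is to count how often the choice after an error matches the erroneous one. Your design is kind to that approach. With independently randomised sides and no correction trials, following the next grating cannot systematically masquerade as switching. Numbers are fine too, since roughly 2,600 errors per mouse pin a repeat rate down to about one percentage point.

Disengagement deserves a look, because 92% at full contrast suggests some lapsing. How many of your errors could come from a mouse that has stopped using the grating? Such a mouse is wrong half the time, so 8% errors on easy trials could mean about 16% of trials spent that way, supplying up to 40% of all errors. If it keeps turning to one side during those spells, nearly every such error is followed by a repeat. That could outweigh real switching in the attentive animal. Trimming leaves mid-session spells untouched, and a smooth drift correction can miss abrupt ones.

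I would fit each mouse with a GLM-HMM using stimulus and bias inputs, choosing among one to four states on held-out sessions. Take the state with a steep psychometric curve as engaged. Then regress choice on contrast and past rewarded and unrewarded choices separately for engaged and disengaged trials, keeping the original lags. Use the engaged error weights for your rule, with negative meaning switch. Because removing repetitive runs can itself create apparent switching, compare them with simulated state-switching mice that have no history effects.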